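A compartment's contents reflect outflow as much as inflow. For example, brain immune cells fed tau protein can stain more weakly when an antibody improves clearance, probably because they degrade it faster. Antibodies that clear it poorly can give the brightest cells and be mistaken for the best.

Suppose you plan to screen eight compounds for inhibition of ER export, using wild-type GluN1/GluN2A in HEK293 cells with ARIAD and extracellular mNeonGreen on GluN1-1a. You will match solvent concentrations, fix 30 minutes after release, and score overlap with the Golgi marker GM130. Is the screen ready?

This score also equates contents with inflow. Onward traffic drains the Golgi as degradation drains tau, so uninhibited wells may look as empty as blocked ones, and you would miss inhibitors. Unlike GluN1/GluN3A, GluN1/GluN2A can reach the surface within 60 minutes without detectable Golgi accumulation. Fast drainage is only a possible reason, and results vary by laboratory, so validate first.

1. Measure Golgi enrichment for both receptors at 0 and 30 minutes.
2. Check GluN1/GluN2A surface staining at 0, 30, 60 and 120 minutes.
3. If it reaches the surface while only GluN1/GluN3A shows Golgi enrichment, screen after 60 minutes in 1 µM ligand.
4. Fix for seven minutes in 4% paraformaldehyde, stain unpermeabilized with anti-mNeonGreen, and compare surface-to-total ratios with solvent controls.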